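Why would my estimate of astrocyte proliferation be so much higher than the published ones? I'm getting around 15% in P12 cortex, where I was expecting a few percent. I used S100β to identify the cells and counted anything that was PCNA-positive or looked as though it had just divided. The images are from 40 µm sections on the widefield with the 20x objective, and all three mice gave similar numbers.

Your counting rule is the likeliest cause, especially including cells that look newly divided. Cortical astrocytes divide extensively in the first postnatal week, but sisters separate less as the cortex matures, and some apparently stall side by side. Close pairs therefore remain common even at three weeks, when division has almost stopped, and could account for much of your excess. Score proliferation by markers alone. PCNA also lingers after cell cycle exit, so counting faint nuclei inflates the figure further. Agreement between three mice doesn't rule this out, because all would share the same bias.

Next is cell identity. S100β also labels some oligodendrocyte lineage cells, including precursors that are dividing briskly at this age. Use Aldh1l1 or Sox9 to identify astrocytes, and exclude Sox10-positive cells. Olig2 is a poor exclusion marker here because young astrocytes can express it.

The imaging probably adds to both problems. In a 40 µm section on a widefield, a PCNA-positive nucleus above or below an astrocyte can appear to belong to it. Take confocal stacks at 40x with steps of about 1 µm, and score individual planes against DAPI. If you only have the widefield, cut 10 to 15 µm sections.

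The quickest check is to rescore your existing images as strongly PCNA-positive, weakly positive, or included on appearance alone. If the strong group comes to a few percent, you have your explanation. If it remains high, stain spare sections for Sox9, Sox10 and Ki67 and examine them on the confocal. The subventricular zone makes a handy positive control. Set the threshold beforehand and count at least 500 astrocytes per mouse, leaving out the white matter.

If the result is still unclear, give new pups EdU at 25 to 50 mg/kg intraperitoneally and fix two hours later. Check what the published studies measured, too, since a short pulse labels only S phase and will give a lower figure than Ki67 or PCNA.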